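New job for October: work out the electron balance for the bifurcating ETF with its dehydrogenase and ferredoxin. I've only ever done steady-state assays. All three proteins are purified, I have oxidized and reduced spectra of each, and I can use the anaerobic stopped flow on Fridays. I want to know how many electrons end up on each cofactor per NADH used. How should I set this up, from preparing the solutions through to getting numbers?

I would get the balance from anaerobic NADH titrations in a sealed cuvette, with EPR to count radicals, and use Fridays to see the order in which electrons arrive. Endpoints are much easier to quantify than transients.

Degas your buffer, such as 50 mM phosphate at pH 7, and leave it in a glovebox overnight, or use repeated vacuum and argon cycles in a tonometer. Desalt the proteins to remove free flavin and reductant, and measure flavin content, because ETFs often lose FAD. Standardize fresh NADH at 340 nm using 6.22 per mM per cm.

First titrate each flavoprotein alone with dithionite to obtain the semiquinone spectra, which your oxidized and reduced references lack. Partner binding can lower the ETF semiquinone's absorbance near 377 nm even while raising its yield, so these references may undercount it. This may not apply to your proteins, so mix preformed semiquinone with dehydrogenase at working concentrations, without further reductant, and compare with the dilution-corrected sum of their spectra. An immediate drop without dehydrogenase reduction or loss of EPR signal points to binding.

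Then titrate about 20 µM ETF with NADH in quarter-equivalent steps, recording 300 to 800 nm once each spectrum settles. Repeat with equimolar dehydrogenase, then with 40 µM ferredoxin as well. Finally, use about 1 µM ETF and dehydrogenase with 30 µM ferredoxin, excess acceptor (100 µM crotonyl-CoA for butyryl-CoA dehydrogenase) and 5 µM NADH additions. This gives the turnover ratio, ideally one electron to ferredoxin and one toward the acceptor per NADH.

Correct for dilution and fit each spectrum as a nonnegative sum of your references, including NADH and holding each protein's total fixed. Count one electron per semiquinone or reduced cluster and two per hydroquinone, then divide by NADH consumed. Without acceptor, the total should be two. A shortfall usually means oxygen, while misfit beyond 550 nm suggests a charge-transfer complex. The flavins overlap heavily, so report them pooled where the fit cannot separate them. EPR on frozen samples independently counts radicals and reduced clusters, and HPLC measures product. Run matched endpoints with and without dehydrogenase against a spin standard at nonsaturating power, and use those radical counts if binding alters the spectrum.

For the stopped flow, scrub the lines with dithionite on Thursday night and rinse thoroughly with anaerobic buffer. Mix the same protein combinations with one equivalent of NADH, then with excess, recording out to a minute. Keep the light low to avoid photoreduction, and check that the final spectra match your titrations.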